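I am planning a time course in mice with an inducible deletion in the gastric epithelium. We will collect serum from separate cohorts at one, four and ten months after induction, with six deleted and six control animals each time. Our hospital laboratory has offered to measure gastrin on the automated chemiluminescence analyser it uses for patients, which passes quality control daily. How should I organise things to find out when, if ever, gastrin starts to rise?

First find out whether the analyser can see high gastrin in a mouse. Daily quality control establishes performance with human material. A human immunoassay can miss established mouse hypergastrinaemia, which would give you a falsely flat time course. The evidence concerns one ELISA and the cause is unknown, so your analyser may work, but it needs testing.

1. Obtain serum from about four mice with known high gastrin, such as mutants unable to secrete acid, and four matched normal mice. Sustained, strong proton pump inhibition is an alternative if you verify acid suppression.

2. Fast every animal for the same period and match ages within each cohort. Put blood straight on ice, separate it cold and store serum at −80 °C, keeping one aliquot unthawed.

3. Submit the controls ahead of the cohorts, together with spiked serum and serial dilutions. Human spikes do not test recognition of mouse gastrin, and cross-reacting material can dilute linearly, so neither replaces the high-gastrin animals. Take the dilutions of high serum down into the normal range, because an early doubling is harder to detect than a huge rise.

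4. Calculate the control fold change as exp(mean ln high − mean ln normal). Obtain a Welch confidence interval on the logs and exponentiate its limits.

5. Require clear separation of about the size expected for that model. If it is absent or strongly compressed, move the work to a mouse-validated radioimmunoassay, whatever the technical checks say. If one is readily available, I would choose it from the outset.

6. Once the controls pass, compare deleted and control mice at each time using the same calculation. Without that pass, even a narrow interval around one excludes nothing.

7. Count parietal cells per gland at matched sites, or measure maximally stimulated acid secretion, for which luminal pH is a poor guide. Reduced capacity with apparently normal gastrin calls for a second assay.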